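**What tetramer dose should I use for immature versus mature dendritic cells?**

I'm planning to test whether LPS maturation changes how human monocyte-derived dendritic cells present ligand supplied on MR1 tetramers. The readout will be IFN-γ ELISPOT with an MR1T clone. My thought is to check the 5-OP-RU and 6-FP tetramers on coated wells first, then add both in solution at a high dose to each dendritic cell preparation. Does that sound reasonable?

**Best answer:** Checking reagents on coated wells and then using them in excess is common, but it can give false confidence in your negative control. MR1/6-FP tetramer can pass the plate-bound test and still produce IFN-γ spots at high concentrations with dendritic cells. If that differed between your preparations, you could mistake it for a change in 5-OP-RU presentation. Only one clone is known to do this, and only in qualitative terms, so see what yours does.

Titrate MR1/6-FP with your clone on immature and mature cells separately, starting at your top dose and covering all the doses you might use. Put matched MR1/5-OP-RU wells alongside, reaching below 1 pM, and give each preparation its own no-tetramer wells. If the control comes up, lowering both doses is the first move, though whether it helps remains to be shown.

Why does it happen? The cause is unknown. Going from coated wells to your assay adds both soluble material and dendritic cells, and unknown coating efficiency prevents a direct dose comparison.

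Make your maturation comparison at matched doses where the agonist stimulates and MR1/6-FP sits at background in both preparations.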